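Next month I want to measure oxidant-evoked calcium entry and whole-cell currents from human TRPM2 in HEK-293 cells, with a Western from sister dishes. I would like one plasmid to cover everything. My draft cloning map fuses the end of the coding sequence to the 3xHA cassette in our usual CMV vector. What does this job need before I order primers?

The map needs changing first. With three HA copies on its C terminus, human TRPM2 barely responds to H2O2, mainly because of the second and third copies. Its ADP-ribose currents are also small, likely another effect of the tag. My Western would give me no warning, since the band runs where it should. Even surface biotinylation would look reassuring.

So I'll design the primers to put a stop codon right after the first HA. That brings back most of the peroxide response, and I can expect robust currents with 0.2 mM ADP-ribose.

I can't assume that makes it fully wild type, so I need an untagged plasmid as well. I'll transfect single-HA, untagged and mock dishes together, load them with Fura-2 and apply 10 mM H2O2. On the rig, I'll compare pA/pF using one batch of internal solution, keeping ADP-ribose and calcium identical.

I also need to see whether one epitope shows on my Western. If it's faint, I'll try more lysate or better antibody conditions first. I'm ordering primers for the single-HA and untagged versions.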